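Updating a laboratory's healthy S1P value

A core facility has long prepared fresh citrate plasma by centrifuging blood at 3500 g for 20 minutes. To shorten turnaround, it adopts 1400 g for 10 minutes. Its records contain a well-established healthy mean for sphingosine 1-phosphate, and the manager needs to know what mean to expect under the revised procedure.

Count residual platelets before predicting a direction, because identical settings clear them unequally in different laboratories. If both preparations are platelet-poor, expect the revised procedure to read somewhat lower. Although gentler spinning might seem certain to leave more S1P, the old, prolonged spin can itself add a little, possibly from deformed erythrocytes. Platelet-rich plasma would instead read much higher.

Laboratories do not all find this pattern, so verify it by dividing each donor's fresh blood between the procedures. Multiply the old mean by exp(mean(ln(revised/old))), and report a confidence interval.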